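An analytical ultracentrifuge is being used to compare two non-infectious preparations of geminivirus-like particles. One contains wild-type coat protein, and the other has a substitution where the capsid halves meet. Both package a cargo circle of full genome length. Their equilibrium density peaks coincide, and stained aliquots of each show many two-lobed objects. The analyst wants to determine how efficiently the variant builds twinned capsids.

Start with what sets the peak position. If DNA makes up mass fraction w, then approximately 1/ρ = w/ρ(DNA) + (1 − w)/ρ(protein), using effective buoyant densities.

A geminate puts 110 subunits around one cargo circle. Two complete isometric shells sharing that circle would use 120. The value of w barely changes, so such a "double" should band in almost the same place. The sharing of DNA is inferred, but doubles can be plentiful even when a protein cannot make the geminate interface. Neither the peaks nor the two-lobed outlines can therefore answer the question.

Now consider the contact. Each geminate half lacks a pentamer and fuses across the opening, producing a straight line over the particle's full width. Closed shells keep their rounded edges.

It follows that the junction must be scored. Fix criteria on identically prepared wild type, then count geminates (G), doubles (D) and singles (I) blind, listing unclear objects separately. Compare G/(G + D + I) and G/(G + D) between samples. If only wild type has geminates, the variant builds shells but fails to fuse them.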